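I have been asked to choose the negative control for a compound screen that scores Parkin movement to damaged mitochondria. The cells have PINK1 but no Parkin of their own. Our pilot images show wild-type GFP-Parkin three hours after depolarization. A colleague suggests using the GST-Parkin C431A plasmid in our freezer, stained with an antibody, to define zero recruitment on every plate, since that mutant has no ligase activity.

Whether inactive Parkin visibly reaches mitochondria depends on its tag. GST dimerizes, so each molecule binding scarce phospho-ubiquitin probably brings a partner, bypassing the ubiquitination feedback that GFP- or HA-tagged Parkin needs. My supposed zero would show translocation and distort every score.

I will use monomeric GFP-C431A instead. Because the evidence comes from one overexpressing cell line, I will first compare wild type and mutant under both tags, adding A320R to block phospho-ubiquitin binding. The same multivalency could help later, since oligomeric Ash-C431A traps Azami-Green-tagged E2s in visible foci.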